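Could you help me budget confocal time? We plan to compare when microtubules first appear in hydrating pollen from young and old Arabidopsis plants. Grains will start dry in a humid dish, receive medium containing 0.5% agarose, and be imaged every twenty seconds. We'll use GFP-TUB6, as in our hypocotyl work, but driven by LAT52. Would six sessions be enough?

Drifting grains are the usual concern, but your agarose should hold them. I'd hesitate over timing an event with a reporter borrowed from another tissue. A fusion can be well expressed in a new cell yet fail to mark its usual structure, so the time you record is merely when the label becomes useful.

GFP-TUB6 may do this in grains, perhaps because it incorporates poorly or is swamped by soluble protein. Both age groups would then seem to assemble late or never, and six sessions could conceal a real difference.

Tagged tubulins can stay diffuse in Arabidopsis grains even under native promoters, and EB1 fusions can fail too. Experience varies among labs, so book one pilot session first, comparing any line you have with anti-β-tubulin staining of wild-type pollen. Meanwhile, allow time to make LAT52::mCherry-MBD, the MAP4 microtubule-binding domain tagged at its N-terminus. Choose a moderate, homozygous line with normal germination, growth and fertility, whose grains and tubes resemble the stained ones. Book the main series once it shows faint filaments about one to two minutes after wetting, and use its plant-to-plant variation to set the number of sessions.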